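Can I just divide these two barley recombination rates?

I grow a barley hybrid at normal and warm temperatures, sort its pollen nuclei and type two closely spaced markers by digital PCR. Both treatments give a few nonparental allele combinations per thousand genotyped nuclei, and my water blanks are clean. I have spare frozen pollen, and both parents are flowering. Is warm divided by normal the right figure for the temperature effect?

**Best answer:** You need one more sample first. Mix pollen from the two parents, then sort and type it alongside both treatments. Neither inbred parent can produce a recombinant between your markers, so every such call in the mixture is false. Water cannot reveal these errors, because it contains no alleles to misread.

Express each rate as recombinants per genotyped nucleus and calculate (warm − mixture)/(normal − mixture).

At frequencies like yours, errors could account for half the calls, pulling the plain ratio toward one. Give both ratios, and get an interval by resampling all three counts. If normal barely exceeds the mixture, you cannot estimate a reliable fold change yet. Experience varies between labs, so measure the background with your own probes and check the baseline in F2 plants.

If you later try raising recombination with dCas9-SPO11-1, validate the construct too. In rice, the intron-containing gene is the version to use, since a cDNA fusion can leave spo11-1 nulls sterile. Barley would need its own rescue test.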